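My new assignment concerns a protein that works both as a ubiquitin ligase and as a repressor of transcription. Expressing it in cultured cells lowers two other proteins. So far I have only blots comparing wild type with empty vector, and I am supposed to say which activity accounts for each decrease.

I need to remove one function while sparing the other. A catalytic-cysteine substitution might remove both, making repression look like degradation. I will therefore attach a nuclear export signal to the unmutated enzyme, verify redistribution and equalize expression. Then I will measure each target's RNA and protein. Recovery of both points to repression. If RNA falls only with wild type but protein falls with either construct, I will suspect dual control. The approach is not broadly tested, and nuclear degradation would defeat it, so I also want promoter and turnover assays.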